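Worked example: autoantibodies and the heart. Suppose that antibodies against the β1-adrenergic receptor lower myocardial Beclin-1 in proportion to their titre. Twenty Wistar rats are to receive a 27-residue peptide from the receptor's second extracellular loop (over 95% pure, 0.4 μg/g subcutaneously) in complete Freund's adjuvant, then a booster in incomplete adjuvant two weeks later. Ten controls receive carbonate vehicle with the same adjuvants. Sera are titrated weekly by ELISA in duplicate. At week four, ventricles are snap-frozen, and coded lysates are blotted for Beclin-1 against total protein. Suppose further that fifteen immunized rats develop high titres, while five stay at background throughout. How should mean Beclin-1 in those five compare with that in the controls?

If Beclin-1 falls in proportion to titre, rats at background should have no antibody-driven fall. But those five still received peptide that the controls did not, so I need to ask what else the injections could do.

Could the peptide act on the heart directly? A rat of roughly 250 g receives about 100 μg, or some 30 nmol, per injection. That leaves an oil depot slowly, and a short free peptide is rapidly degraded and cleared. It is also a fragment of the receptor, with no obvious means of signalling by itself. To matter, it would have to keep ventricular Beclin-1 measurably altered two weeks after the booster, which seems very unlikely at that exposure. Synthesis impurities amount to at most about 5 μg, and any trifluoroacetate counterion is likewise a trace dose.

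Freund's adjuvant is far from inert, and systemic inflammation could shift cardiac autophagy. However, the controls receive the same mycobacteria, oil and carbonate, so that shift belongs to both groups. Freezing and lysis are shared too, and total-protein normalization avoids relying on a housekeeping protein that inflammation might change.

I also wonder about the ELISA plastic, since adsorbing a short peptide can hide epitopes and make a responder look negative. Yet the same assay detects high titres in fifteen rats given the same immunogen. The five would need substantial responses directed almost entirely at hidden epitopes, at every weekly bleed. Ordinary nonresponse to a short peptide in outbred Wistar rats is much more plausible.

I therefore expect mean Beclin-1 in the five nonresponders to be about the same as in the adjuvant controls, with both above the mean of the fifteen high-titre rats.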